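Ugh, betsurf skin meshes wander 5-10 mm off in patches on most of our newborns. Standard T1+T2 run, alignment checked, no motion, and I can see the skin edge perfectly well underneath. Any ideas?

Suspect the T2 first. In newborns it can make betsurf's scalp substantially worse, possibly because its poorer scalp contrast pulls the fit off the edge. Check by rerunning a few with T1 only (bet -A instead of -A2).

Some large misses may remain. Betsurf searches outward from the brain for an adult pattern of skull and scalp intensities, and newborn layers are so thin that it can pick the wrong edge. Since you can see the skin, I'd segment it directly:

- Bias-correct the T1, using N4.
- Threshold automatically with Otsu's method, or start around 10 to 20% of scalp intensity and adjust on the overlay.
- Keep the largest connected component, close gaps with a 1 to 2 mm kernel, and fill holes. Cap the neck and fill slice by slice in all three planes if the interior stays hollow.
- Erase any attached padding or ear protection, run marching cubes, and apply light Taubin smoothing to limit shrinkage.

Before batching, turn the brightness right up at a few bad patches. If the mesh is following faint material outside the head, mask that out first, since it can fool thresholding too. If the initial BET brain surface is wrong in the same places, a neonatal brain mask may rescue betsurf. Otherwise, don't spend time tuning it.

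Try three heads against T1-only betsurf, aiming to follow the skin within about a voxel, and tidy stubborn spots in ITK-SNAP. If you also use betsurf's skull surfaces, inspect those, as they rest on the same assumptions, though T2 may still help there.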